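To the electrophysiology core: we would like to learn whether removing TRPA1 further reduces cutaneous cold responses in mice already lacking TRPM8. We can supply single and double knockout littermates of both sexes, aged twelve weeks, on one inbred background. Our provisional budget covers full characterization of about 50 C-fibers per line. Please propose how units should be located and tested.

Thank you for the request. Strain differences would normally be the first concern, but inbred littermates take care of that. We are more cautious about letting 50 units represent a diverse population when the effect might lie in one small part of it. A subgroup that goes unsampled in the controls cannot be seen to vanish in the test group.

Your single knockouts are those controls. Routine mechanical searching can miss their strongest cold fibers, mechanosensitive ones included, probably because these are infrequent. Limited evidence suggests that this is the very class that double knockouts lose, so you could get matching results and wrongly rule out TRPA1.

We propose two searches in each line, both at 34°C. A glass rod series, with every unit cooled, will be the sole source of responder percentages. A separate series will use ice passed just above the corium, without contact, so please extend the budget to screen at least 100 filaments per line. Isolated units will be rewarmed and cooled to about 7°C over 60 seconds. We will report spike count, peak rate, threshold and the share of spikes near the temperature plateau, split by search method. We would call the class depleted only after comparable effort in both lines, and would confirm its TRPA1 dependence with an antagonist.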